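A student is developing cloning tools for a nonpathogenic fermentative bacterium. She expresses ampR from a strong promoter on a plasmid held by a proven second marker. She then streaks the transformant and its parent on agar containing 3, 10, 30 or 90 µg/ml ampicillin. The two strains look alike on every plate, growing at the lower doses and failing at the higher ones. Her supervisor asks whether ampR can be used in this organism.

**Question 1. What can she tell her supervisor today?**

She can report no advantage on ampicillin agar at the doses tried. The overall verdict remains open, because resistance depends on the drug and medium as well as the gene. Rejecting ampR now could waste a usable marker.

**Question 2. Which experiment should come next?**

She should add carbenicillin, another substrate of the enzyme, and titrate both drugs independently on agar and in broth. A suitable series is 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with the parent tested alongside. Close spacing matters because a narrow selective range can fit entirely between two threefold steps. Carbenicillin is not guaranteed to work, but ampicillin plates cannot rule it out.

**Question 3. What would justify adopting the gene?**

She needs a dose that completely inhibits the parent while the transformant grows. Since heavy streaks can overstate protection, that dose must also recover fresh, plasmid-positive transformants while a no-DNA plate stays clear. Her recommendation should specify the drug, dose and medium.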